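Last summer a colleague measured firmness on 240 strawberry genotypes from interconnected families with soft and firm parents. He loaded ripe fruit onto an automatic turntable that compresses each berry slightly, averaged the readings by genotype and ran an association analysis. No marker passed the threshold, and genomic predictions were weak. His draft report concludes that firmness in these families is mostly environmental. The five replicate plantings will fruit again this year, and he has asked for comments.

The conclusion is premature, because the measurement may have lost the signal. Whole-berry compression can yield no associations in material where trained people, judging skin and flesh separately, uncover many. The reason has not been tested, but the reading may combine both tissues with berry size and turgor. Alleles that toughen skin while softening flesh could then partly cancel. I recommend another harvest, run as follows.

1. Bring the assessors together to agree on technique and two nine-point scales. A thumb rub places skin between very fragile and very strong. A light squeeze places flesh between very soft and very firm.

2. Pick three ripe primary or secondary berries from every plot in all five plantings. Send them through the turntable before anyone squeezes them, and score them the same day. Each berry's record needs both scores, the assessor and the date.

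3. Analyse each tissue with score = genotype + picking date + assessor + error. Genotype is fixed, while date and assessor are random. Use likelihood ratio tests on those random terms and on block, whose effect date may absorb. Take the adjusted genotype means into mapping, weighted by replication.

4. For skin, flesh and compression, refit genotype as random and compute H² = Vg/(Vg + Ve/r). Here Vg is genotypic variance, Ve is residual variance and r is the replicate count.

5. Make about 100 random 80:20 splits of the genotypes, and correlate genomic predictions with the held-out means for each trait.

6. Let the hand scores lead unless the turntable does at least as well in steps 4 and 5. Merely correlating with them is not enough. If many loci emerge, select on genomic predictions in preference to single markers.

Success is not guaranteed, as the advantage of hand scoring has little independent confirmation. More berries or steadier fruit temperature might also help the turntable. Measuring both ways will show which serves these families.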